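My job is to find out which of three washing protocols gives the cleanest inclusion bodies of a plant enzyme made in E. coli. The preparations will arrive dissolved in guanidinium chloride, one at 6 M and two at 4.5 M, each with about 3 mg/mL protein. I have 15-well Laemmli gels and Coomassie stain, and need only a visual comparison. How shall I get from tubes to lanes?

These samples bring along a solute that fights the separation, and they bring unequal amounts of it. An interference of that sort can be tolerable if it is the same everywhere and its products can be cleared once the analyte has moved on. Left unequal, it can masquerade as a difference between samples.

Guanidinium will drop dodecyl sulfate out of solution and upset stacking. I could misread a distorted lane as a dirtier preparation, or give up on direct loading altogether. Yet nuclear extracts give usable lanes, probably because enough coated protein escapes into the gel early. I only suspect that inclusion bodies will too, so I'll put a known mixture, with and without guanidinium, in distant lanes to expose missing or shifted bands.

I'll skip cleanup and aim for about 3 M throughout, where resolved lanes are possible despite the precipitate. The 6 M sample gets an equal volume of water and the others get half a volume, and I'll allow for that when matching protein loads. Then I add one part 5× Laemmli buffer to four parts sample, boil and load. I'll stay at 80 V until the wells hold precipitate and the dye is in the stacking gel, then switch off, flush the wells, change the gel compartment's buffer and carry on.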